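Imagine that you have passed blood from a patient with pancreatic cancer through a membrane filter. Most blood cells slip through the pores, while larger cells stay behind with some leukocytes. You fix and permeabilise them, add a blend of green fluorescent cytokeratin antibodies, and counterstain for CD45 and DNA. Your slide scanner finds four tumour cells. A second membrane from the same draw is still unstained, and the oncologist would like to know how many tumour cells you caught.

That number arises from two selections: a cell must stay on the filter, and then it must outshine the background. Its brightness depends on how much cytokeratin it contains and how much dye you deliver to each binding site. With scarce protein and dye attached directly to the primaries, you might see just one cell in ten, even though your blend covers nearly every isoform.

So on the second membrane, start with unlabelled AE1, AE3 and CK3-6H5 for half an hour. Wash, apply Alexa Fluor 488 anti-mouse IgG1 for twenty minutes, and wash again. Now several fluorescent antibodies sit on each primary.

What else could that secondary bind? It will bind any mouse IgG1, so the CD45-PE you add alongside it must be another subclass. Choose 5B1, an IgG2a, and your leukocytes stay out of the green channel.

Before using that precious membrane, rehearse with unspiked blood and known numbers of weakly expressing cells, because performance in microwells may not carry over to filters. And remember that a cell needs some cytokeratin for you to amplify.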